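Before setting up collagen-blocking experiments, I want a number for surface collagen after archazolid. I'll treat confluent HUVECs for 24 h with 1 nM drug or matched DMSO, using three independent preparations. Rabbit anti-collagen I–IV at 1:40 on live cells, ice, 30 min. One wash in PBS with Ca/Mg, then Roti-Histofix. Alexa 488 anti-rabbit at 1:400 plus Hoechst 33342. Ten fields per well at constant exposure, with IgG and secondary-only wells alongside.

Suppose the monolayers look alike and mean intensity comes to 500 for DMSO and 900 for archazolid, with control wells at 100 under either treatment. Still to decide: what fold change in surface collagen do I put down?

Your controls put background at 100 under both treatments, leaving specific signals of 400 and 800. The raw ratio of 1.8 would understate the change.

Intracellular staining would have to supply about 400 extra units to explain that difference. Endocytosis is nearly stopped on ice, and intact membranes exclude a 150 kDa antibody. A single wash might leave roughly 1–5% of the primary when fixation begins, but that is then diluted further in fixative, with little opportunity to label internal collagen. Enough leaky cells to double the signal should also be conspicuous as brightly filled cells, and similar-looking monolayers argue against that or newly exposed matrix.

Antibody running out could compress the ratio. Assuming a stock near 1 mg/mL, though, 1:40 supplies a few micrograms per well, against probably nanograms to tens of nanograms of accessible collagen. Binding may not finish in 30 minutes on ice, but with antibody in excess it should reach a similar fraction in both conditions.

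Put down 2.0-fold, from (900 − 100)/(500 − 100), described as background-corrected surface collagen I–IV immunofluorescence. That is a sound basis for the blocking experiments.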